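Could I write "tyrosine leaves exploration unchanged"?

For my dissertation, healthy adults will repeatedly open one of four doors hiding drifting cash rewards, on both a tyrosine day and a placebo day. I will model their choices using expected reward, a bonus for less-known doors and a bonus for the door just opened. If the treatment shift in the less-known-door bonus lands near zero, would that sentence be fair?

Most people would take that zero at face value, but it depends on the model. For healthy adults choosing among four drifting rewards, a decaying trace of every choice fits better and makes tyrosine's exploration effect a borderline decrease.

Refit, swapping only your last-door indicator for H, zeroed each session. Update every door after each choice by H ← H + α(chosen − H), where chosen is 1 or 0 and α is fitted between 0 and 1.

If the estimates diverge, prefer the trace provided it fits your data better and separates simulated changes in exploration and repetition. If not, give both in your dissertation.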